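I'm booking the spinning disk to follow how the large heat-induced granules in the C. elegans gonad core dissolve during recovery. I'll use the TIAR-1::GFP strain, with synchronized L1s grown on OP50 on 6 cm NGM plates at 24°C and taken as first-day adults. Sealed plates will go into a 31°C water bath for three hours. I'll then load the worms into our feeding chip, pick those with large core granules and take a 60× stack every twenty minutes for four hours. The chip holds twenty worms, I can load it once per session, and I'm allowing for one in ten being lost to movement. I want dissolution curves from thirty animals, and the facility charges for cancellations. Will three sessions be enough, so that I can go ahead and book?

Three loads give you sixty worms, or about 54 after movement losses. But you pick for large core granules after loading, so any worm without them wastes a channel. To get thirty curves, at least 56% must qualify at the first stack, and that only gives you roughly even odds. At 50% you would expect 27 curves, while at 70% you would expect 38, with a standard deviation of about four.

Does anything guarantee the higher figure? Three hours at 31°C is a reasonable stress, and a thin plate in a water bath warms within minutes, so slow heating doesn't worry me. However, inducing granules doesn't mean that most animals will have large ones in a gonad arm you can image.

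I need the fraction for worms grown the way yours will be, and I can't calculate it from the protocol. Nothing in the plan looks unusual, since germline reporter strains are often kept warm to limit silencing. What settles it is something only an experiment could have shown: rearing at 24°C nearly abolishes the large core granules after this heat shock. Fewer than one worm in ten forms them, compared with roughly 85% or more after rearing at 20°C. Oocyte granules still appear, so a quick glance could wrongly reassure you.

As planned, your 54 usable worms would give about five curves at best, and a spare session would hardly help. Rearing at 20°C should give about 46, comfortably above thirty.

So grow the worms at 20°C from hatching, take them 18 to 20 hours after mid-L4, and keep the three hours at 31°C. Because this temperature effect rests on a narrow range of conditions and cancellations cost money, heat one such batch first and score the cores of about forty worms on an ordinary fluorescence microscope. Wait your usual loading time before scoring, since recovery starts when the plates leave the bath. If at least 70% qualify, as I expect, book the three sessions.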